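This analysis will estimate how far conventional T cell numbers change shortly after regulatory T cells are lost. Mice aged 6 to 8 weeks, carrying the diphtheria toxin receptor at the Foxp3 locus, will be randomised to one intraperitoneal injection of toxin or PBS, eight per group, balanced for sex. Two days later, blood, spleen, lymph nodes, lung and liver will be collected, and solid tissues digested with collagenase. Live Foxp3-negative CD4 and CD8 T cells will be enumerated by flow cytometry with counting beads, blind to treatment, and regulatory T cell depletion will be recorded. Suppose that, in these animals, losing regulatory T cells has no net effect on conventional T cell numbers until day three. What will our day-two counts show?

With no net effect of regulatory T cell loss by day two, any systematic difference would need another route. One is direct killing of conventional cells that express the engineered receptor. Very little toxin is needed to kill a susceptible cell, but expression follows the Foxp3 locus, which is tightly restricted in mice. Transient expression involves only a small minority of conventional CD4 cells and even fewer CD8 cells. A 20% fall would require about a fifth of them to express the receptor during toxin exposure, whereas a rough expectation is a percent or two at most.

Receptor-independent toxicity is also unlikely to matter, because ordinary mouse cells are highly resistant to a standard single dose. Nor should depletion distort the arithmetic: counting Foxp3-negative cells against beads avoids both the fall in total CD4 cells and the shifts in percentages caused by removing regulatory cells.

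The day-two counts should therefore show conventional CD4 and CD8 numbers about equal in the toxin and PBS groups across all five sites, within ordinary scatter, which will probably be widest in digested lung and liver. Regulatory T cells should be strongly depleted, typically by around 90% or more.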